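Dear Mara,

In neurons made from stem cells, miR-124 can outnumber every other microRNA, yet the first nCounter counting panel can miss it entirely. Nobody knows why. It takes a separate quantitative PCR to reveal it.

Likewise, bacterial genomes very rich in G and C can lose whole gene clusters when assembled from short reads first, possibly through biased library preparation. Assembling long reads independently can bring them back. Both methods shortchange particular sequences, however much data you collect.

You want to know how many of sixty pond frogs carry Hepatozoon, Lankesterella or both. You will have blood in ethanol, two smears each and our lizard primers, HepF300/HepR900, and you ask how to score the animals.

One PCR would be your sole witness to a mixture, as the panel and the assembly were, and whatever it copies poorly could vanish. In reptiles the loser is Hepatozoon. Although designed for it, these primers favour eimeriorinids such as Lankesterella, so mixed infections can give clean eimeriorinid traces. I suspect you would undercount Hepatozoon in frogs too, but amplify known mixtures of both frog parasites to find out.

Meanwhile, score each Lankesterella read as "Hepatozoon undetermined". Retest those frogs with hemogregarine-specific primers, such as the HEMO pair, after confirming that they detect frog Hepatozoon. Gamonts on a smear establish hemogregarine infection, but write "not detected" only after a negative independent molecular test.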